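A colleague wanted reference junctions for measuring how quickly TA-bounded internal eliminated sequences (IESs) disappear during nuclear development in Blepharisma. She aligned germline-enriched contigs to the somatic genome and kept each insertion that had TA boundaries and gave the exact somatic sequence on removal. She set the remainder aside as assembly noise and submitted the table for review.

The table needs another pass, because that remainder may contain real pairs. An aligner merges IESs separated by a tiny retained spacer, and the merged candidate generally fails because deleting it removes the spacer too.

She should examine the discarded insertions, along with read-end pileups lacking a call. Where the somatic junction has two close TAs, she should seek that same TA, spacer and TA within the germline segment. A split stands if both pieces are TA-bounded, meet her smallest confident IES length, and together explain the somatic sequence exactly. Chance matches are common, so reads must support the spacer and outer junctions.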